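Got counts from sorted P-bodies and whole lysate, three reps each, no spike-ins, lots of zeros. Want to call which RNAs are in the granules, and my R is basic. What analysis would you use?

I'd use edgeR on the raw counts, comparing P-bodies with lysate. It needs little R and handles zeros without imputation. Without spike-ins, you can call relative enrichment, but not the fraction of each RNA inside granules.

1. Load the counts with DGEList, then check library sizes and plotMDS. Zeros concentrated in one sample suggest a poor library.
2. Make a fraction factor with lysate as the reference. Use model.matrix(~ replicate + fraction) if samples are paired, with replicate also a factor, or just ~ fraction otherwise.
3. Filter with filterByExpr, using fraction as the group, so RNAs detected only in P-bodies can survive.
4. Run calcNormFactors, choosing method = "TMMwsp" for sparse counts, followed by estimateDisp, glmQLFit and glmQLFTest. Export everything with topTags and n = Inf.
5. Call RNAs enriched at FDR below 0.05 and log2 fold change above 1, requiring detection in all three P-body samples.

Look at plotMD before trusting the list, because huge fold changes at tiny counts are often noise. Mitochondrially encoded RNAs should be depleted. If little passes, rank the genes and treat the top ones as candidates.

DESeq2 is equally reasonable if a colleague already uses it, and Galaxy runs either without code. Confirm a few hits by smFISH with a P-body marker, which also measures the fraction actually inside.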